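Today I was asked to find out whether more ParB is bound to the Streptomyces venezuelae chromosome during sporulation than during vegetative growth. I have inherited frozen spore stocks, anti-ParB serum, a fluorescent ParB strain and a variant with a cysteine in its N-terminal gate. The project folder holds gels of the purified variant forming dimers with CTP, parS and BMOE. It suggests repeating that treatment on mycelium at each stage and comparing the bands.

My most important step is to measure the DNA recovered with native ParB, by ChIP-qPCR. The gate has to close for loading, but it need not stay closed. In Bacillus subtilis, much of the localized protein is apparently open and gives almost no gate dimer. I do not know whether this homolog behaves similarly, so I cannot read its bands as occupancy. Nor will I block hydrolysis, since the Bacillus mutants close largely without parS and have altered binding profiles.

1. I will fix independent cultures at each stage with formaldehyde, shear the chromatin to similar sizes, save input and immunoprecipitate with the serum. That avoids losing enrichment to a tag.
2. I will measure recovery relative to input at each parS site, its flanks and a distant locus. Input also accounts for changing DNA copy number.
3. I want a strain lacking parS as the baseline. If that is impractical, I will use distant loci and a mock precipitation, and state that this control is weaker.
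4. For totals, I will run ChIP-seq, ideally with a spike-in. I will draw windows from the observed profiles and integrate background-subtracted signal across each whole region, because a lower peak could simply mean wider spreading. This gives relative occupancy.
5. I will check the trend by dividing fluorescence in foci by total hyphal fluorescence, after background correction.

Cross-linking can wait until we have a question about conformation. I would then compare cells with and without strong parS sites before trying anything intermediate. The Bacillus recipe is my starting point: I would give chilled HaloTag cells 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. I would divide all dimer bands by total ParB, counting internally cross-linked protein as monomer. A C-terminal reporter equivalent to E279C would tell me whether a blank lane meant failed chemistry.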